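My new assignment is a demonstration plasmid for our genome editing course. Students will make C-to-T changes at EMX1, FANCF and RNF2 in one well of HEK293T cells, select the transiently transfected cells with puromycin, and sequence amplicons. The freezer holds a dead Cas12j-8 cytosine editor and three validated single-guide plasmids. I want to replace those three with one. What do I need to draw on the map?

First I'll read the editor's map. It should be endCas12j-8, with the five arginine substitutions, because that often buys severalfold more editing.

Next, do I need anything to cut the guides apart? In a tube, Cas12j does that with RuvC, the very site that's dead here, so it's tempting to draw ribozymes around every guide. That would give the class a longer, fussier plasmid than the job requires. In HEK293T cells transfected and selected like ours, this editor works at three sites from plain repeats and spacers. I mustn't tell the students that this proves the protein processes RNA, since host RNases might be responsible.

So the map reads U6, repeat, EMX1 spacer, repeat, FANCF spacer, repeat, RNF2 spacer. Before term I'll run it beside the three old plasmids mixed together, with the same amount of editor and the same total guide DNA. If a target base keeps coming out lower, the array is costing me there.

A single HDV ribozyme at the end would give me the version known to perform about like separate guides. The class just needs clear edits at three loci, so I'm ordering the plain one.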